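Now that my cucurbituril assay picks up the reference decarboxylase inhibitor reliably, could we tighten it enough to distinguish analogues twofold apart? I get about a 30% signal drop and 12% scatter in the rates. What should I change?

Yes, twofold is realistic. With 12% scatter, replicated full curves may already resolve it, but I'd make these changes in order.

1. Improve the additions. Use a master mix, start with 10 to 20 µL from a multichannel pipette, mix consistently and prewarm the plate, because both binding and catalysis depend on temperature.

2. Widen the signal window. Compare the 30% drop with a saturating product spike and with dye alone. If the spike goes much lower, reduce excess host or allow more turnover. If dye alone is nearly as bright as your starting mixture, too little is bound, so cut salt and solvent or raise the host. If you use CB6/DSMI with DMSO stocks, even a few hundredths of a percent competes for the host, so aim for about 0.005% or less and check against solvent-free wells.

3. Fit at least 15 readings over the early linear region, keeping substrate conversion below about 10 to 15%.

4. Run ten concentrations at twofold spacing in triplicate, with analogues side by side and the reference on every plate. Fix the preincubation time, and repeat on three days with fresh dilutions.

To find which change matters most, compare a dozen product-spiked wells with a dozen uninhibited reactions. Noisy spikes implicate the reporter or dispensing, while clean spikes implicate enzyme handling.

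Then test the reference against a twofold dilution of itself, treated as an unknown. If the ratio comes out near two with a 95% confidence interval excluding one, you're ready. Check analogue stock concentrations and direct dye displacement too, since either can fake a twofold difference.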